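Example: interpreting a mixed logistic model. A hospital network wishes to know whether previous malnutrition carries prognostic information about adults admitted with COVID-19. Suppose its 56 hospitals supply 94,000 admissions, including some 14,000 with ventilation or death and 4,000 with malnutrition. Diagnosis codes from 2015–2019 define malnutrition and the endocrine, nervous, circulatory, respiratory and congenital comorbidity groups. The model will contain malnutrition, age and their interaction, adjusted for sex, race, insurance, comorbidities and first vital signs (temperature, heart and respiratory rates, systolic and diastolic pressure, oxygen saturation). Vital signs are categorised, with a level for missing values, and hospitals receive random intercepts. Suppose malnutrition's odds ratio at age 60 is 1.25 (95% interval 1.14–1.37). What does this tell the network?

Let's imagine that 1.25 turns out to be misleading even though the model converged and its diagnostics looked fine, and work backwards to where that could have happened.

We might first suspect that malnutrition overlaps so heavily with age, comorbidities and vital signs that its coefficient is unstable. But that problem would show in the interval. Ours implies a standard error of about 0.047 on the log odds scale. With 4,000 malnourished patients and an event rate near 15%, we would expect roughly 0.04–0.045 even without correlated predictors. There is little inflation, and it is already counted. Correlation between systolic and diastolic pressure may blur their own coefficients without harming this one.

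Going further back, we reach something the diagnostics cannot see, which is how patients acquired their codes. Someone malnourished but never diagnosed, or treated elsewhere during 2015–2019, enters as unexposed. Even if there were another 4,000 such patients, they would make up under 5% of the comparison group and dilute the association only slightly. Coded patients may also be frailer than our broad comorbidity groups capture. That could explain much of a causal effect, but we asked about prognosis, and a code that flags otherwise unrecorded frailty is still informative. Likewise, adjusting for first vital signs suits the question of what the history adds at admission.

So we can take the result as it stands. Among 60-year-olds at the same hospital with the same measured characteristics, previously recorded malnutrition goes with about 25% higher odds of ventilation or death, plausibly 14–37% higher. A baseline risk of 15% would become about 18%. That is modest, independent prognostic information. It applies at age 60, with other ages requiring the interaction term, and it does not tell us whether nutritional treatment would lower the risk.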